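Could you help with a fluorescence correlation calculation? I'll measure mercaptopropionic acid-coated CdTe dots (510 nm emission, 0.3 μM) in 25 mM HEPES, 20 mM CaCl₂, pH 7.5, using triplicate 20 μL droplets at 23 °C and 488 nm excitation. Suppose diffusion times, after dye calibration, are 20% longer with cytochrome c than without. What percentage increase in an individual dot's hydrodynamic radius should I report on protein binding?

Let's write down the conversion first. Diffusion time is proportional to hydrodynamic radius at fixed temperature, viscosity and focal volume, so a 20% longer time means a 20% larger radius for whatever is diffusing. To assign that to an individual dot, we need single, dispersed dots both with and without protein.

Now we look at the buffer. These dots stay apart because their thin mercaptopropionate coat is negatively charged at pH 7.5. Calcium binds those carboxylates, neutralises the charge and can bridge neighbouring dots. A few millimolar is commonly enough to destabilise such particles, and we have 20 mM. We should therefore expect clusters even before cytochrome c is added, possibly still growing during measurement. The positively charged protein can then coat, bridge or rearrange them.

How much clustering would matter? For compact objects, a 20% radius increase is only 1.2³, or about 1.7 times the volume, so even dimer formation could account for the whole effect. Correlation curves also weight species by brightness squared, letting a minority of clusters dominate. Cytochrome c can quench the dots and shift that weighting further. Dye calibration fixes the focal volume but corrects none of this.

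So we shouldn't report any percentage for an individual dot from these data. We can report a 20% longer apparent diffusion time, most likely belonging to aggregates. To get the single-dot value, we should repeat in calcium-free, low-salt HEPES, checking for a stable radius of roughly 2–3 nm, no bright bursts and the expected particle number. We then titrate in cytochrome c at low excitation power, watching particle number and brightness, and convert the diffusion-time ratio only if the dots remain dispersed. If calcium is essential, we need a more resistant coating, such as a PEG-bearing one, accepting that this will also change protein binding.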